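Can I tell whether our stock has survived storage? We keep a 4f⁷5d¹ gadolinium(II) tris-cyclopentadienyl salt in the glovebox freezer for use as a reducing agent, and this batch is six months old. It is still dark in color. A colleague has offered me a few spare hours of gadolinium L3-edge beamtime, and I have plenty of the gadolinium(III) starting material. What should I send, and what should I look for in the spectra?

Best answer: Send the stock, the starting material and a 1:1 mixture, and compare their second derivatives. Peak position alone could make good stock look spoiled, because a 5d electron lowers the main peak by only about 1 eV or less.

Measure all three identically with a simultaneous calibration foil, using vacuum, an unfocused beam and 100 K or below. A focused beam at room temperature can oxidize such a salt within seconds, which you might blame on storage.

Normalize the spectra and calculate d²μ/dE² with one grid and the same light smoothing. In the starting material, find the reproducible extra minimum 2–3 eV below the absorption maximum. It marks a shoulder that is lost on reduction, and it should look weaker in the mixture.

If both references show it and your stock lacks it at comparable noise, the stock is predominantly divalent. A weakened minimum in the stock indicates some gadolinium(III), and growth between scans points to oxidation during measurement. This check has no established detection limit, so run a mixture series before writing a percentage on the vial.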